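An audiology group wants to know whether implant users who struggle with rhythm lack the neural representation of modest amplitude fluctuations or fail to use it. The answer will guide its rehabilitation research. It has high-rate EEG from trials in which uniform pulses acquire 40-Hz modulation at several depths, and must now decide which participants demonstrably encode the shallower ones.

Ordinarily one fits change-response amplitude against depth, but that transient usually disappears below full modulation, misclassifying people who encode it.

Envelope-following neurons instead contribute a consistent 40-Hz Fourier coefficient to every modulated segment, whereas noise averages toward zero. Hotelling's T² therefore detects this steady-state response, although nondetection remains inconclusive.

Artifact is consistent too, but instantaneous. A delay τ produces phase lag φ = 360fτ degrees, so τ = slope/360. After interpolating across pulses, measure unwrapped lag at 34, 37, 40 and 43 Hz at full depth. Credit encoding only when τ is about 30–50 ms.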